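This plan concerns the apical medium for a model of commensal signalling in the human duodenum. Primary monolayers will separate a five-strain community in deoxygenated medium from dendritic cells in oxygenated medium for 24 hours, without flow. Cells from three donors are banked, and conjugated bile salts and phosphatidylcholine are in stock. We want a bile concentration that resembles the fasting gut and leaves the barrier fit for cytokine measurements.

Judge every bile dose in the fully assembled culture, with the intended inoculum, dendritic cells and final oxygen conditions present from the first pilot. Bile that is harmless in air can kill hypoxic epithelium, and commensals without bile can overgrow and breach it, yet the two together can leave it intact. Demanding that each be tolerated separately could eliminate the condition we need.

1. Prepare 0, 2, 4 and 8 mM bile salts at 4:1 bile salt to phosphatidylcholine. Run replicates of each with and without bacteria. Add sterile 0 and 4 mM wells in air to isolate the effect of oxygen.
2. At 24 hours, measure Lucifer Yellow passage and perform live/dead staining, since brightfield and actin images can make dead monolayers look sound. Calculate permeability as basal volume × basal concentration / (area × time × apical concentration).
3. Assay basal cytokines, including TNF-α and IL-10, and quantify each strain by viability qPCR. Verify inoculation in damaged wells, because a failed inoculum leaves bile unopposed.
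4. Take sterile, bile-free hypoxic wells as the reference, and set margins from replicate variation. A dose passes if wells containing both bile and bacteria stay within the viability and permeability margins. Wells with only one component aid interpretation and are allowed to fail.
5. Select the passing dose closest to 4 mM. Do not halve it as an untested precaution, since less bile may allow overgrowth. A decline in a bile-sensitive strain disqualifies a dose only if the study needs that strain.

Protection has a ceiling, so expect damage around 12 mM even with bacteria. Its mechanism is unresolved, and the evidence is thin and does not cover doses below 4 mM. We will therefore confirm the choice in each donor and retest if we change the community, add flow or lengthen exposure.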